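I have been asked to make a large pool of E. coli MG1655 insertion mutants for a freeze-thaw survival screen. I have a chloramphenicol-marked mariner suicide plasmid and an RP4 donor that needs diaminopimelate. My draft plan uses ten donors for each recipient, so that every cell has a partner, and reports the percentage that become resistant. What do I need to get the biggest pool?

Each colony I count comes from a recipient that received the transposon, integrated it and could still grow after mating. Extra donors help with delivery but work against that last requirement. My plasmid has no entry exclusion to stop repeated mating, and at 10:1 the transfer machinery sharply cuts the number of recoverable recipients. They probably die, though some may just be arrested. My percentage would miss this, because it includes only survivors.

So the cloning comes first. I will put RP4's exclusion gene, trbK, between the transposon ends, with BBa_J23108 as promoter and a ribosome-binding site designed to 50,000 units in the De Novo DNA calculator. At my ratio, that should give around thirtyfold more mutants, even as the percentage drops. The gene stays in the mutants, so I must remember that it could influence fitness or later RP4 crosses.

I will mate for 5 hours at 30°C on LB agar with diaminopimelate, then select on chloramphenicol without the supplement. I will report mutants per mating and size the pool by its unique insertions.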